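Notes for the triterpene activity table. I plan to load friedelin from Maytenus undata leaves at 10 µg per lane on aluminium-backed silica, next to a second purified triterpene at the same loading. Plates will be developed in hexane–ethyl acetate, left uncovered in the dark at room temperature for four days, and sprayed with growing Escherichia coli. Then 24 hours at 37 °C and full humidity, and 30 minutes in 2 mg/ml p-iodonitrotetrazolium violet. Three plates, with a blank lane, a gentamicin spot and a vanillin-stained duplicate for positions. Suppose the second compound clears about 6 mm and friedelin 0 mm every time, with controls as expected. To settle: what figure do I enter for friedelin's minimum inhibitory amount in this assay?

A missing zone only counts if the compound is still on the plate when the bacteria arrive, so could friedelin evaporate during four days uncovered? That happens to small essential-oil terpenes. Friedelin, however, is a pentacyclic C30 ketone of about 427 g/mol that melts at roughly 260 °C. Its vapour pressure at room temperature is negligible, and adsorption to silica holds it further. Drying will remove the hexane and ethyl acetate and leave essentially all of the friedelin in place.

The gentamicin spot and the second triterpene show that the plates can reveal inhibition, the blank lane shows that the bacteria grow and reduce the dye, and the vanillin duplicate shows where to look. Three plates without clearing therefore make a sound negative at this loading.

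Only one amount was tested, so the result is a lower bound. The 0 mm belongs in the zone column. For friedelin's minimum inhibitory amount against E. coli, enter **>10 µg**, with the footnote "no inhibition at 10 µg, the only amount tested; TLC bioautography, n = 3".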